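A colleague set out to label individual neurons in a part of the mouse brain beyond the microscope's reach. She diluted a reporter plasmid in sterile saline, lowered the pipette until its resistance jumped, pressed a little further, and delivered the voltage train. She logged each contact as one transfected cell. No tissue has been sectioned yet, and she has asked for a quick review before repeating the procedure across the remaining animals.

Change the pipette solution before continuing. With saline or ACSF, contacts look normal even when no neuron goes on to express, so the log cannot count transfections. Carry the plasmid in potassium gluconate internal solution. Stop once resistance has risen 8–10%, since pressing further is unnecessary, and try brief current pulses on silent contacts, rejecting any that never spike. Support for this solution comes from a single laboratory, so section the existing brains and two or three new ones after 4–7 days. Keep saline only if it demonstrably labels cells.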